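A lake ecologist would naturally assume that BES, an inhibitor of methane-making microbes, can only lower methane output. Yet in oxygenated water it sometimes raises production, possibly by stimulating photosynthetic bacteria. Subtracting treated bottles from untreated ones then understates what the intended microbes contribute.

Neuroscientists face a similar surprise with S0859, which they use to stop bicarbonate transporters. At a working dose it can also shut down GABA-A receptors, which carry inhibitory signals between neurons, so the transporters may get credit for changes that they never caused. In both fields, the measurement reflects everything the chemical does, while its reputation rests on just one action.

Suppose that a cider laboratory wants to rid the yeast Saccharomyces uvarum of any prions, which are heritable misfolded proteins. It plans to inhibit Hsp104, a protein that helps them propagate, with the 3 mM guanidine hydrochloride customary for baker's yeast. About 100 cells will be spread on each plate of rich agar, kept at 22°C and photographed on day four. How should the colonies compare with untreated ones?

The tempting forecast considers only the advertised target: baker's yeast grows without Hsp104, so the plates should look alike. But any second action that touches growth will show up too. Guanidine stands where BES and S0859 stood, and colony formation is as open to other influences as methane output or neural activity.

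The direction has to come from experience with yeast. In baker's yeast, 3 mM is nearly harmless at 30°C, but at about 22°C it slows or even prevents colony formation, especially from diluted cells. The mechanism is unproven. For the cider species, small or missing colonies are a suspicion to test, and would not show that it needs Hsp104.

The laboratory should first spot serial dilutions on 0, 0.5, 1, 2 and 3 mM at 22°C. It should choose the highest dose that reliably gives isolated colonies, then confirm with a prion-bearing reporter that this dose still cures at that temperature.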